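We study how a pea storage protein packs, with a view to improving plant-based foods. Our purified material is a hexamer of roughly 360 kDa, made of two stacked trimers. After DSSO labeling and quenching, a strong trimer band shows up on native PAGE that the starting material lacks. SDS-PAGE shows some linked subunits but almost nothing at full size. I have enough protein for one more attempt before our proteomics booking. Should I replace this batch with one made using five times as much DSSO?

Save your remaining protein, because neither gel establishes that this batch is bad. Modified trimers may stay paired in solution and part only during native PAGE. They may also be hard to bridge if their contact is small or has no lysines, which extra DSSO would not fix.

1. Choose a size-exclusion column that separates the hexamer from 180 and 720 kDa species, and equilibrate it in physiological buffer.
2. Run the starting material and then the quenched sample at a similar concentration. Use the first run as your reference, since shape influences elution.
3. If the profiles match, digest the treated hexamer peak. It may split again on another native gel, which is no reason to reject it.
4. If there are earlier or later peaks, pool only cleanly separated hexamer. Replace the batch only if that pool is too small.

The gel effect has been documented very narrowly, so your trimers could still be real. Should even the starting material dissociate on the column, use another solution measurement, such as analytical ultracentrifugation, at your working concentration.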